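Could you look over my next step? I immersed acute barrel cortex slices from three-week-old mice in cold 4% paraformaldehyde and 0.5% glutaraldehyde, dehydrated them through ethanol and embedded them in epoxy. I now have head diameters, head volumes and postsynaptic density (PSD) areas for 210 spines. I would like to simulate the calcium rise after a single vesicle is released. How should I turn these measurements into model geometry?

Enlarge the heads and keep the PSDs as traced. Your processing can shrink heads while sparing PSDs, so raw geometry could exaggerate the calcium rise nearly twofold. Enlarging everything would instead overstate PSD-based conductances by about half.

For now, multiply head diameters by 1.22, head volumes by 1.81 and PSD areas by 1. Findings vary between labs, so divide your next animals' slices between your protocol and high-pressure freezing, and derive separate head and PSD factors. Simulate both raw and corrected spines to see which conclusions change.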